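A band on a gel marks protein bound to labelled DNA. A large excess of random DNA can erase it even when the protein is highly selective, possibly in part because many weak competitors together soak up the protein.

Similarly, adding more purified oxygenase to a cell extract can slow its reaction, probably because scarce helper proteins are spread over incomplete complexes. In both cases, demand grows while something essential stays fixed.

**Exercise**

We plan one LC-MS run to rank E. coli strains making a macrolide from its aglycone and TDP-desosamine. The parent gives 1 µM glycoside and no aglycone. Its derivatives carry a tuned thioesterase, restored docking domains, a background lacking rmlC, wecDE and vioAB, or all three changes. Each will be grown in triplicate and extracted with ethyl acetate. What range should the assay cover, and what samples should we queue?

**Solution**

The limited item here is desosamine's precursor, and the missing genes encode its other consumers. Removing them resembles withdrawing the random DNA. One might expect no benefit, with no aglycone left to convert. However, sugar genes can themselves suppress total polyketide output, by an unknown mechanism. An assay built for twofold gains could saturate and understate the best strains.

Despite complete conversion, allow for a 10- to 20-fold rise from the deletions. Cover 0.5 to 30 µM, and up to 100 µM for combined changes, by queuing the usual dilution with further tenfold and hundredfold ones. Calibrate glycoside and aglycone separately. Also include matched strains without the sugar genes, and divide each producer's total molar output by its control's. Wherever the ratio is far below one, keep sugar supply as the priority.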